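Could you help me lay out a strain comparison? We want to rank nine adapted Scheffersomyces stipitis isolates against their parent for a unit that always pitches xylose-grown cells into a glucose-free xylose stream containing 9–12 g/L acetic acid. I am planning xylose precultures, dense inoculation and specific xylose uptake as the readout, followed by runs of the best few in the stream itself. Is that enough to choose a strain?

Yes, it is. I would ask for glucose-grown inocula as well if you were searching for every kind of improvement. In dense, defined-medium xylose cultures with acetic acid, some adapted S. stipitis beat the parent only after glucose preculture, and a xylose-only screen passes them over.

Your cells, though, always come from xylose and enter a feed without glucose. Fully induced capacity is all that your unit uses, and your design measures it. Here is how I would run it.

1. Grow the nine isolates and the parent on xylose, matching the unit's seed conditions and harvest time.
2. Pitch replicates at the unit's cell density into defined xylose medium at its operating pH, with 9 and 12 g/L acetic acid.
3. Work out xylose consumed per gram of cells per hour, average the two acid levels, and divide by the parent's value.
4. Take the top few into the real stream, again from xylose seed, and adopt the one that does best on volumetric and specific rates.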